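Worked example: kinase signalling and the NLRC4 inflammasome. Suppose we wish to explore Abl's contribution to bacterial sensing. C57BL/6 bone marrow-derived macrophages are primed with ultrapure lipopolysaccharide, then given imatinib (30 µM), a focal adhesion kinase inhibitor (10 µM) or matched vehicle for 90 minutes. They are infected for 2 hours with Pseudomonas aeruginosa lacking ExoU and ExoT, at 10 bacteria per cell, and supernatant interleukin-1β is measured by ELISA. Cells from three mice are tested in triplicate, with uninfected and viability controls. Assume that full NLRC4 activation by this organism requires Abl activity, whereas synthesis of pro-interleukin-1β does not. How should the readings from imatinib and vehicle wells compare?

Priming supplies pro-interleukin-1β before either drug is added. The bacteria retain their type III secretion apparatus, whose components can activate NLRC4, while loss of ExoU removes a toxin that would rapidly lyse cells and suppress caspase-1 activation. Release over two hours should therefore mainly reflect NLRC4-driven processing of existing precursor.

If the conclusion proved wrong despite clean uninfected wells and good viability, the likeliest unseen step would be the drug's choice of target. At 30 µM, imatinib can also inhibit kinases such as the CSF1 receptor. To overturn the predicted comparison, however, those effects would have to increase release enough to cancel the loss of an activity stipulated to be necessary for full activation. That is unlikely. They could alter the size of the decrease, so assigning all of it to Abl would need genetic or independent inhibitor evidence.

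Those controls would also miss a parallel route, such as NLRP3, sustaining release. That route would have to supply most of the signal to conceal the effect, whereas NLRC4 dominates such a short infection with secretion-competent Pseudomonas.

Infected imatinib wells should therefore contain clearly less interleukin-1β than infected vehicle wells, with uninfected wells near background. A partial reduction is likeliest, since Abl is required for full activation and some activity may remain without it. Precursor synthesis should be preserved, with the decrease reflecting reduced caspase-1 processing and release. The assumption makes no prediction for the focal adhesion kinase inhibitor.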